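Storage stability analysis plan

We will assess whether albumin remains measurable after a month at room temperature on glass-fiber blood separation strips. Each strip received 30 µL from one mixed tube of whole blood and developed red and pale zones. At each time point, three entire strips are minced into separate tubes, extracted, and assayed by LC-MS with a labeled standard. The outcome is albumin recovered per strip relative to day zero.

A result obtained by hastily trimming these strips would understate recovery by throwing away part of the applied albumin. Excluding the 5 mm next to the red cells is appropriate when a cut piece must represent the plasma, since that band yields disproportionately more protein per area. Here the entire strip enters the tube, so no region is overrepresented. We will extract as planned, average the triplicates, and report 100 × (stored amount / day-zero amount). We will leave values unscaled, because total-protein normalization could conceal general storage losses.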